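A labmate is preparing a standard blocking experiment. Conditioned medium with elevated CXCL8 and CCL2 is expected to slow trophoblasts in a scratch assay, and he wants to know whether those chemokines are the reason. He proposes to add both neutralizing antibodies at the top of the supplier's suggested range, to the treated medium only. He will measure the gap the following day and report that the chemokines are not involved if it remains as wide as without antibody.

A negative result from this design would not support that report. For Swan-71 cells in medium from Brucella-infected, decidualized T-HESC cells, R&D Systems antibodies rescue at 0.5 µg/mL each. Doubling them abolishes the rescue and retards the control. With antibody in the treated medium alone, he would never see that warning.

If those are his materials, he should use 0.5 µg/mL each, preincubated for 1 hour and left in for 18 hours. Otherwise, he should compare his intended concentration with half of it, using the antibodies separately and together. Either way, all doses belong in both media, with antibody-free wells and isotypes at equal total antibody. He should measure while the control gap is still open and treat the unblocked control as the target.

Weaker rescue at the full dose, or a slowed control with no rescue, calls for less antibody, though it does not reveal the cause. Slowing by the isotype calls for a different reagent. If neither dose rescues and the control is steady, he should widen the range. If the intended dose fully rescues, he should keep it.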